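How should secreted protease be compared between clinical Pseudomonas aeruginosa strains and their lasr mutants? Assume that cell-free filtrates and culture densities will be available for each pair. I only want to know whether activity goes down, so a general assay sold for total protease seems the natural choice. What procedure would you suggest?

Choose casein or elastin. The familiar "total protease" substrate, hide powder azure, misses the lasR loss in certain clinical backgrounds, even when degradation of those two proteins is down by roughly two-thirds or more. The reason is unknown, and hide works in other backgrounds, including PA14.

Adjust your filtrates with medium for harvest OD600. For casein, load 30 µL per 6 mm paper disk on skim milk agar, leave at 37°C for 16 hours, and measure the clear zone's diameter less the disk. For elastin, follow an established Elastin-Congo Red protocol. Compare each mutant with its parent, alongside heat-inactivated filtrate and a wild-type dilution series. Name the substrate in your results, since elastin mainly reports LasB while casein also reports enzymes such as AprA and protease IV.

The failure is known in engineered mutants of early cystic fibrosis isolates under one protocol, so check your own pairs on hide and milk together before adopting hide. Until it shows the loss in a given background under your conditions, make that call from casein or elastin.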